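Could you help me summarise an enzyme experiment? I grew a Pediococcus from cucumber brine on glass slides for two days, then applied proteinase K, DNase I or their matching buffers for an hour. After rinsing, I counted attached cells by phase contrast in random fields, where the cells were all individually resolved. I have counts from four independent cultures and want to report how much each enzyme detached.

Report percent detachment as 100 × (1 − treated cells per area / buffer control cells per area). Calculate it separately for each culture, then give the mean and confidence interval. Extra checks would be needed if you had estimated biomass with crystal violet, since a digested layer may remain in place and bind more dye, masking any loss. You counted the cells directly, so dye binding cannot affect your numbers. A lower count means that fewer cells stayed attached, and you can interpret it that way.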